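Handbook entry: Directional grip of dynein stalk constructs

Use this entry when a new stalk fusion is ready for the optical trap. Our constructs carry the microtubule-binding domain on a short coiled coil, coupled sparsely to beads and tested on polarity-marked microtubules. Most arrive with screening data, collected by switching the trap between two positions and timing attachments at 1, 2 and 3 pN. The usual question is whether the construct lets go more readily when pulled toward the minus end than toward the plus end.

Measure with slow ramps before assigning any asymmetry to the construct. Switching the trap can load the bond at tens of thousands of pN/s, which may change how it breaks. Lifetimes at equal plateau forces can then show a directional difference that disappears under gentle loading. Neither extra events nor removal of early releases repairs an altered bond.

1. Keep the trap still and sweep the stage back and forth along the microtubule. Use 0.025 pN/nm at 225 nm/s for weak binders or 0.06 pN/nm at 90 nm/s for strong ones. Both give 5–6 pN/s and avoid the spike.
2. Accept only attachments that start at zero force. A bead that rebinds before returning to the center has a different loading history.
3. Fit a line to the last 200 ms before each rupture to obtain the loading rate r(F). Compliance makes it force dependent and lower than nominal.
4. Calculate k(F) = r(F)p(F)/S(F) for each direction, where p is the rupture-force probability density and S is the fraction surviving to F. This converts forces into release rates.
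5. Bootstrap confidence intervals and compare the two force distributions with a Kolmogorov–Smirnov test, so that scatter is not mistaken for asymmetry.
6. Run the complete motor domain without nucleotide to show that you can detect asymmetry. Expect backward rupture forces approaching twice the forward ones.
7. Check low-force rates against unloaded fluorescence lifetimes, allowing that vertical trap forces may speed release.
8. Verify the stalk registry, for example by cross-linking the helices, because a fusion may not hold its intended conformation.
9. Overlay ramp and screening rates for each direction. If they agree, the screen is usable. Otherwise, report the asymmetry as protocol dependent and vary the jump's rise time.

The discrepancy is established for only one dynein fragment. The spike is a proposed cause with no known safe threshold, so check each construct.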